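Dear student,

Whenever a cleanup rejects some targets more readily than others, what remains gives a false account of their proportions.

Microbiologists meet this when identifying food bacteria by sequencing the gene gyrB. In some species, the primers mostly copy a related gene, parE. Deleting those reads as off-target makes these species look scarce, while others are counted in full. The apparent ranking partly reflects who survived the tidying. Now consider your project.

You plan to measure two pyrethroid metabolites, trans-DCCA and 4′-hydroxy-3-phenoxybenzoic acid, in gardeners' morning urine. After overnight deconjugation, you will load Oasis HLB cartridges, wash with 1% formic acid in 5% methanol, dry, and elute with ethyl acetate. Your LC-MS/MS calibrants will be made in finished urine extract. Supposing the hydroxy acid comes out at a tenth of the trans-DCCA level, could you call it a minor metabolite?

You too would be ranking targets after a step that may treat them unequally. Your cartridge is the read filter, and whatever misses the collection tube corresponds to the deleted sequences. Calibrants added afterwards cannot reveal that loss.

Which compound suffers has to be learned by measurement. Under your conditions, HLB recovers most analytes well but only about a tenth of this phenolic acid, possibly because it binds too tightly for ethyl acetate to release. Your two metabolites could be about equally abundant.

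Deleted reads can be restored on a computer, but you need a better extraction. Bond Elut Plexa recovers this acid essentially completely, although it can lose polar neutrals that HLB recovers. Before choosing spike levels, try both with pooled urine, including blanks, three aliquots spiked before extraction and three spiked afterwards. Divide the before areas by the after areas for each metabolite, and choose the sorbent that delivers both.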